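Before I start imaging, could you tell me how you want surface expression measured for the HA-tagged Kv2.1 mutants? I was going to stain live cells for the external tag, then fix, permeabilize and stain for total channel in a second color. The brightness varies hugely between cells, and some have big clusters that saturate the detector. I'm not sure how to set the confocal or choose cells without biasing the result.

Your staining plan is right. Report the background-subtracted ratio of surface to total signal for each cell, normalized to wild type from the same day, which accounts for much of the variation in expression.

Stain live cells with anti-HA for 30 to 45 minutes at 4 °C to limit internalization, wash well, and fix in 4% paraformaldehyde for 10 to 15 minutes. Apply the surface secondary before permeabilizing, then detect total channel with a different species of antibody against an intracellular epitope that your mutations leave intact. Include untransfected cells, untagged Kv2.1 to check for nonspecific HA staining, and single-color controls.

Set the confocal on the brightest samples, with the brightest clusters at about three quarters of the detector range. Kv2.1 normally forms clusters, so excluding those cells would bias the result. Use 12 or 16 bits, sequential channels, a 1 Airy unit pinhole and z-stacks through the whole cell at about 0.5 µm steps. Keep the settings identical across constructs. If dim cells disappear, take a second stack of every field at lower and higher laser power and calibrate between them, imaging at the lower power first.

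Have someone code the slides, and choose fields at preset positions or using the nuclear stain. Include every healthy cell above a total-channel threshold set from the untransfected control, and never select on surface signal. Draw outlines without looking at the HA channel and measure summed projections, because maximum projections exaggerate clusters. Aim for about 30 cells per construct in each of at least three transfections, treating the transfection as the replicate.

Plot surface against total as well, so you can compare mutants over the same expression range, and score clustering separately. If most cells are extremely bright, use less DNA or image earlier. Flow cytometry with the same labels is the better option if we end up needing only surface amounts for many mutants. Start with a wild-type pilot to fix the settings.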